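When a bacterial identification panel returns the wrong species, you might hastily blame the panel. Yet every well may be correct. Stenotrophomonas maltophilia can read positive with one brand of the accompanying oxidase test and negative with another, for unexplained reasons, and that entry changes the name. Ordinary control strains give no warning.

Now take antimycin A, which inhibits respiration. One lot can halt the growth of heart-derived cells while others scarcely affect it, though a stress marker suggests that all are working alike. Again the cause is unknown. Both times, products agree on the check and disagree on the thing we care about.

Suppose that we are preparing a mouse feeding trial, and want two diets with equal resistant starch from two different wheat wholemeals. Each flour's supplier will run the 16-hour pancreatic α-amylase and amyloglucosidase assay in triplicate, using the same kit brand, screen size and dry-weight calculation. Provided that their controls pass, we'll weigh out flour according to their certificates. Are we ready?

Notice that each material is measured with somebody else's reagents. Where production varies beyond what is specified, a difference between sources becomes an apparent difference between samples. The suppliers' amylases are our two oxidase products, and their controls our well-behaved strains. We would add too little of whichever flour met the higher-reading enzyme, then mistake unequal doses for a biological effect.

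The α-amylase lot by itself can make a twofold difference to wholemeal, with kit controls and purified starch practically unmoved. And because flours don't shift in proportion, diets matched with one lot may be unmatched with another.

So bring both flours into one laboratory and assay them together, with at least three biological replicates and one recorded lot. Repeat with a second lot before mixing, and call the diets matched only if both lots support it.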